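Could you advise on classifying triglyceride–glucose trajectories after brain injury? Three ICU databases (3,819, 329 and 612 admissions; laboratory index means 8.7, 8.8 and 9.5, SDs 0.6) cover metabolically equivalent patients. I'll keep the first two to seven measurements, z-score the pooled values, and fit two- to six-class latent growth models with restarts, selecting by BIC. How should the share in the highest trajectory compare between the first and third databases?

Let's draw the three distributions. Metabolically equivalent patients should give similar class shares, yet the third mean is 0.8 above the first, or about 1.3 within-database standard deviations. Given that equivalence, we are looking at a measurement or calculation offset. Since the index is logarithmic, it implies a roughly 2.2-fold difference in the triglyceride–glucose product. Omitting the formula's division by two would add 0.69, so we should check that first.

Does z-scoring remove it? We subtract one pooled mean, about 8.81, and divide by one pooled SD, about 0.66. The first database then centres at −0.17 and the third at +1.05, so the separation survives intact.

Growth classes depend on level as well as slope, and the offset persists across each patient's measurements. The largest database will anchor the lower classes, while the third feeds the highest. Restarts and BIC cannot identify the cause, and BIC may even reward an extra class that captures it. If we roughly picture the top class as values above 9.5, it takes about 9% of the first database and 50% of the third.

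So we should expect a severalfold larger share in the highest trajectory in the third database, as an artefact, with exact shares depending on the fitted classes. We should recompute the index with common units and one formula, and check sampling and assay differences. If an offset remains, we should standardise within each database or model a database effect, then confirm that the trajectories recur in separate fits.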